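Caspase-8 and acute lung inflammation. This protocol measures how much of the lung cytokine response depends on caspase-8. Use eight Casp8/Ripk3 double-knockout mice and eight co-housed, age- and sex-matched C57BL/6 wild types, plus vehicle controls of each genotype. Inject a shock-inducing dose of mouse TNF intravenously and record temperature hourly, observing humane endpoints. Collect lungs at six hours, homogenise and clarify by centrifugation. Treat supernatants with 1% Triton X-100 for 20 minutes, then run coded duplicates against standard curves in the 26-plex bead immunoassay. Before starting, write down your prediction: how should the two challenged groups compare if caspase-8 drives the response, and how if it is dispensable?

My first instinct is to predict lower cytokines in the double knockouts if caspase-8 drives the response, and equal cytokines if it is dispensable. But the second prediction assumes that losing RIPK3 does nothing here. RIPK3 is deleted because caspase-8 deficiency alone causes lethal embryonic necroptosis, and the wild types have both proteins, so I need to ask how much RIPK3 matters in this particular challenge.

A small effect on cytokine transcription would not obscure a large caspase-8 effect. However, TNF shock is itself substantially driven by RIPK1 and RIPK3 signalling, and losing RIPK3 alone protects against hypothermia and death, to a degree that varies with dose. By six hours, lung cytokines will reflect tissue injury, vascular leak and secondary inflammation as well as direct TNF signalling. The RIPK3 effect could therefore be as large as the whole difference I would attribute to caspase-8.

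Can the controls rescue this? Vehicle groups reveal only baseline differences. Temperature records will show whether the double knockouts are protected, but not which deletion protected them.

So I would write down the same prediction under both hypotheses: the double knockouts will probably stay warmer and have lower levels of many lung cytokines, whether caspase-8 drives the response or is dispensable. These groups cannot measure its contribution. Before starting, I would add TNF-treated and vehicle-treated Ripk3 single knockouts, ideally caspase-8-sufficient littermates of the double knockouts. If caspase-8 contributes, the double knockouts should have lower cytokines than the single knockouts. If it is dispensable on that background, the two should match, even if both fall well below wild type.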